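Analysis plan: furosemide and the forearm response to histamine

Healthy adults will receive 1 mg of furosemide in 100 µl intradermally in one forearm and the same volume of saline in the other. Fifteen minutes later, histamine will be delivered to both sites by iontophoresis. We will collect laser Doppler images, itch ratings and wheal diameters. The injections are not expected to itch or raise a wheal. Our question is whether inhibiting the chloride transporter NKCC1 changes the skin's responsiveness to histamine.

A quick comparison of the final images would count any flare caused by furosemide itself as sensitisation to histamine. Vessels can dilate without itch or wheal, through unfelt nociceptor activation or direct action of the solution. We should expect about 3 cm² of flare from saline and roughly double from 1 mg furosemide, an excess of 3–4 cm². Evidence for these sizes is limited and laboratories disagree, so the investigator must check them in a pilot.

1. Measure the injections without histamine. Give 0.1 mg and 1 mg furosemide at fresh sites, each in 100 µl and paired with equal-volume saline on the opposite arm. Record itch and wheal separately.
2. Image about 25 cm² before injection and every minute for ten minutes afterwards.
3. Set each site's threshold at its baseline pixel mean plus two standard deviations. Multiply the number of contiguous pixels above threshold around the injection by pixel area.
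4. Calculate drug minus saline within each participant over time, and check whether the excess rises with dose. Base the sample size on the variability of the pilot differences.
5. Include four conditions in the main experiment: each injection with histamine and each without. Take scans and sensory ratings at matching delays, since injection itself can briefly blunt sensation.
6. Estimate the primary outcome as (furosemide with histamine − saline with histamine) − (furosemide alone − saline alone).

If the excess with histamine resembles the excess without it, we will not claim sensitisation. Any remaining interaction will be interpreted cautiously, because overlapping areas need not add linearly.

A larger flare will not establish a role for NKCC1, since injectable furosemide is alkaline and saline does not control for that. A pH-matched vehicle and an anaesthetised site would help test formulation effects and neural involvement. Conclusions will cover only intradermal furosemide in healthy skin.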